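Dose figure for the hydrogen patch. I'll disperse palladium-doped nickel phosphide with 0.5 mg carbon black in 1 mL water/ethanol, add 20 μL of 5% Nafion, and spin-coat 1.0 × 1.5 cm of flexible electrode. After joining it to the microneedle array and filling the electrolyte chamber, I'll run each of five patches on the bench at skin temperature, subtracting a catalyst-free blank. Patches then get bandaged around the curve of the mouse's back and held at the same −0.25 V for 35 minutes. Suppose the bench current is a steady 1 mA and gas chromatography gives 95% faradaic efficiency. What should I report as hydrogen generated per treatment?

A steady 1 mA for 2,100 s passes 2.1 C. At two electrons per molecule and 95% efficiency, hydrogen generated is (2.1 × 0.95)/(2 × 96,485) = 1.03 × 10⁻⁵ mol.

The bench figure carries over provided the current stays the same on the mouse. Could bending crack the coating enough to lower it? Taking a substrate roughly 0.1 mm thick and a back of roughly 1–1.5 cm radius, surface strain is only about 0.3–0.5%. The ink contains about 1 mg of Nafion against 0.5 mg of carbon, giving a thin, well-bound particulate film that should tolerate this gentle curve. Even fine cracks would leave the catalyst connected through the electrode beneath it. Losing output would take actual flaking, which is unlikely at that strain.

With voltage, temperature and duration matched, I'll report **about 10 μmol of H₂ generated per 35-minute treatment** (10.3 μmol, equivalent to 21 μg or about 0.26 mL at skin temperature and atmospheric pressure), calculated from bench current and faradaic efficiency, with the spread across the five patches.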